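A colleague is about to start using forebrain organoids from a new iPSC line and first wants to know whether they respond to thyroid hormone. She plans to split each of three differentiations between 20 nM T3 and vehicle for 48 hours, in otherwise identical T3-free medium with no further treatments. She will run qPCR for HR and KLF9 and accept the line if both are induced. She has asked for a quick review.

Compare T3 with vehicle within each differentiation, exactly as proposed, so that differences between batches do not obscure the response. Normalise HR and KLF9 to reference genes that stay stable under T3, calculate fold change as 2^(−ΔΔCt), and treat the differentiation as the unit of replication. Match organoids for age and size, and harvest both arms together.

These genes do mislead when they are used to prove that hormone uptake has been blocked. In brain organoids given high T3 at periodic feeds for two to three weeks, the MCT8 inhibitor silychristin pushes responsive transcripts above the T3-only level, as does the deiodinase inhibitor iopanoic acid. Showing that such compounds are active calls for measuring how much T3 leaves the medium.

Her cultures contain no inhibitor, and she is drawing no conclusion about transport. She wants to know whether T3 switches on its target genes, which is exactly what qPCR measures. Assaying spent medium is unnecessary for that. I recommend running the plan unchanged and accepting the line if both genes rise consistently across differentiations.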